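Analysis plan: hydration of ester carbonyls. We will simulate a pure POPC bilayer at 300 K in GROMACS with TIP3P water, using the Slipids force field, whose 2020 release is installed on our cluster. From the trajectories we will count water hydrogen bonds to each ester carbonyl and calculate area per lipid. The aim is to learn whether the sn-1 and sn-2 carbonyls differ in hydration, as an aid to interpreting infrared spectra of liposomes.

Parameters. Production runs will use the original Slipids POPC parameters in place of the installed release. Both cutoffs will be 1.4 nm, with Verlet lists, particle-mesh Ewald and dispersion corrections.

Rationale. Under these conditions, the 2020 version improves headgroup and glycerol order, but its sn-1 order error is severalfold larger and its two esters sit at the same depth. The original puts the sn-1 ester deeper, as structural reasoning suggests it should. Since water becomes scarcer with depth, the overlap could distort our hydration comparison. Whether the glycerol refit or a faulty torsion is responsible remains unsettled, and the original avoids the defect in either case.

Validation. Area per lipid is the same in both versions, so it cannot justify the choice. We will compare per-hydrogen order parameters with NMR values at 300 K, segment by segment, and report each ester's mean depth.

Reporting. We will disclose the original's poorer headgroup and glycerol order and its incorrect splitting at glycerol g1 and sn-2 C2 and C3. All hydrogen-bond counts will come from the original parameters.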